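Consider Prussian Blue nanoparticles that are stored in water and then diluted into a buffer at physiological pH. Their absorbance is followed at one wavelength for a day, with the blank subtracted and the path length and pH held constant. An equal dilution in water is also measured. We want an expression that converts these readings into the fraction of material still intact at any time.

Write A = εlc, with absorptivity ε, path length l and intact concentration c. Entering pH 7.4 reversibly blue-shifts and lowers the band within seconds, changing ε while c stays the same. Therefore:

A(buffer, t) / A(water) = [ε(buffer) / ε(water)] × c(t) / c(0).

The bracketed factor, roughly 0.8 but dependent on formulation, masquerades as decomposition. It cancels when both readings share the buffer:

A(buffer, t) / A(buffer, 0) = c(t) / c(0).

Because true decay takes hours, reading the sample within a minute of mixing supplies A(buffer, 0). Multiply this ratio by 100 for percent remaining.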